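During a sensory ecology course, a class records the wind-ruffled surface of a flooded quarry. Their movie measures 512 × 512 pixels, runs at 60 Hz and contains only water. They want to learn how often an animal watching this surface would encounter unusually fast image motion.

**1. Should they shrink the Kanade-Lucas-Tomasi window to follow individual ripples?**

No. Even the default window can produce false jumps that mimic fast motion, probably by matching the wrong ripple.

**2. What should they choose instead?**

They should start at 129 × 129 pixels with one pyramid level, pooling ripples and searching nearby. This choice has limited testing, so they should verify the tracks visually.

**3. How strict should the forward-backward check be?**

It should allow about 8 pixels, because a strict cutoff removes most trajectories on deforming water.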